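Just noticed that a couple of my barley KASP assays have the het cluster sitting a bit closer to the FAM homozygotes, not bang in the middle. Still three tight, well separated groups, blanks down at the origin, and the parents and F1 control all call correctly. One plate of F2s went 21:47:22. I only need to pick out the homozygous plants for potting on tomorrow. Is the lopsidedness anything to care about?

No, that's normal for KASP. The two allele-specific primers rarely amplify with exactly equal efficiency, so the hets often sit nearer one homozygote. What matters is that the clusters are tight and separate and the controls call correctly, and your 21:47:22 is an excellent fit to 1:2:1.

Go ahead and pot on the homozygotes tomorrow, leaving out any plant whose point is uncalled or falls between clusters.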